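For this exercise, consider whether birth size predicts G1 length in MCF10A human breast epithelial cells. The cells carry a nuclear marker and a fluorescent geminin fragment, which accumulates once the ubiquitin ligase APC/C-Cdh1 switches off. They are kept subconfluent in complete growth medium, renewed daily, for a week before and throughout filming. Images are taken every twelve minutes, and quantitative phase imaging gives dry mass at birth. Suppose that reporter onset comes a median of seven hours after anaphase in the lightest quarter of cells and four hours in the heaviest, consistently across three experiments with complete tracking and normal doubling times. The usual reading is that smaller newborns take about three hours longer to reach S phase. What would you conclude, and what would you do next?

The three hours is a difference in time from anaphase to visible fluorescence. To produce that fluorescence, Cdh1 has to switch off, and the fragment has to accumulate, mature and cross a detection threshold. To call it S phase entry, I also need replication to begin at about the same point.

Could the ligase switch off without replication following? I would worry about that in cells emerging from starvation, abruptly restimulated or drugged, where the usual order of events may loosen. These cells have been subconfluent and regularly fed for a week, and they double normally. From what I know of cycling MCF10A cells, Cdh1 inactivation is sharp and lies close to the start of replication. A fixed offset would cancel between groups anyway, and I see nothing suggesting an offset that varies by hours with size.

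Might small cells simply take longer to become visibly fluorescent? They probably make less reporter per hour, but they also have smaller nuclei to fill. Even if a heavy cell took an hour to cross threshold and a light one took half as long again, that would explain only thirty minutes. It could trim the estimate, but is unlikely to create it.

Losing slow cells from the movies could bias the medians, but tracking is complete. Twelve-minute sampling is much finer than the effect. Phase imaging measures dry mass independently of the reporter, so I am not mistaking a flatter or brighter cell for a heavier one. Crowding and exhausted medium are poor explanations under these conditions, and the result repeats across three experiments.

What remains is causation, since a mother could pass on both low mass and something that delays the cycle. That would leave birth size just as predictive, however, and prediction is the question asked.

I am fairly confident, then, that the lightest newborns take about three hours longer than the heaviest to reach S phase. I would report that, with G1 timed by reporter onset, and move on to fitting G1 length against birth mass across all the existing tracks, without adding a validation experiment.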